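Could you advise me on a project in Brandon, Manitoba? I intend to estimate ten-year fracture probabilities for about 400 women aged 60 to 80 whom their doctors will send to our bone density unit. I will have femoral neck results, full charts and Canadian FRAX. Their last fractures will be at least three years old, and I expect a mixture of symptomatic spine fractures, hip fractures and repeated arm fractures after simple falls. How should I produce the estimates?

Run FRAX with bone density and prior fracture entered, then correct it, because it underestimates risk in Manitoba referrals with old clinical vertebral or multiple fractures. Count each woman's diagnosed low-trauma fractures, ignoring the skull, cervical spine, hands, ankles and feet. With a clinical vertebral fracture or at least two fractures, multiply major osteoporotic probability by 1.3. With at least two, multiply hip probability by 1.7 as well. For women with both histories, try 1.3 once and check calibration. Leave scores unchanged after a lone hip fracture, and report the corrected estimates for the others.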